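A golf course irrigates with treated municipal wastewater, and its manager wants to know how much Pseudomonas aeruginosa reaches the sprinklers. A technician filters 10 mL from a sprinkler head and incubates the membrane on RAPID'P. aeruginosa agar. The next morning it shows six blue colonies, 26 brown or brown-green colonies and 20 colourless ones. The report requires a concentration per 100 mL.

**Which colonies are candidates?** All 32 coloured ones qualify. In treated wastewater the target is usually brownish, and purely blue colonies mostly belong to other species.

**Why not report those immediately?** Filters support some bacteria that the bare agar suppresses. Transfer each candidate directly to the same medium for 21 ± 3 hours at 41.5 °C. Around a quarter should fail, while P. aeruginosa almost always regrows.

**What is reported?** Multiply the number regrowing blue, green or brown by ten. Since performance at sprinklers is uncertain, check some by MALDI-TOF.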